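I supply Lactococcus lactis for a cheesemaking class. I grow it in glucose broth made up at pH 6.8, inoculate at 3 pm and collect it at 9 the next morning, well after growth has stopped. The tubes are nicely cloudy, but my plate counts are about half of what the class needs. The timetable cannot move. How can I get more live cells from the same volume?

Try starting the broth well above the usual growth optimum. Lactococcus makes acid, so a pH that suits early growth can leave it in damaging conditions by morning. Extra base offsets some of that acid.

Adjust sterile broth to pH 6.8, 7.5, 8.5 and 9.0 with NaOH, filter-sterilize, and inoculate equally. At 18 hours, measure pH and plate dilutions, since cloudiness includes dead cells. Do this on three days and keep the start giving the most CFU/ml. The highest settings may inhibit your strain, so let the counts decide.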